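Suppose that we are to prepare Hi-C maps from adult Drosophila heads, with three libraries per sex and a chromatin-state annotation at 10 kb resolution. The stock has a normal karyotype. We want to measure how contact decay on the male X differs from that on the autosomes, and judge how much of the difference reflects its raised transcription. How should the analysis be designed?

The comparison sets a solitary object beside objects that come in joined pairs. A partner contributes signal of its own, but it also restricts how its neighbour moves. Its absence therefore cannot safely be represented by arithmetic.

For the male X, arithmetic predicts steeper decay, since inter-homolog contacts matter more at longer separations. Yet a simulated chromosome allowed to refold alone decays more slowly, probably because it is less stiff. Active chromatin also shows slower decay, so ignoring refolding would tend to exaggerate the contribution of transcription.

The design thus needs separate controls for depth and pairing. For depth, downsample raw cis counts to equal coverage, balance each chromosome, and fit log median contact against log separation over 50–375 kb, including the female X as a reference.

For pairing, model state-labelled 10 kb beads, with homologs tethered at all active, three quarters of Polycomb and half of the other positions. Repeat with the copies apart and untethered, leaving every other parameter alone. Count contacts within 160 nm over a few hundred trajectories. Report the slope change as a model-based estimate of the pairing contribution, and consider activity for the remainder.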